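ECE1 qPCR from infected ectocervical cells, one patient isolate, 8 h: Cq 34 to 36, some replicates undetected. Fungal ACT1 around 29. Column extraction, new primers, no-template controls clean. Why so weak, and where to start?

Too little fungal RNA is the likeliest cause. An ACT1 Cq of 29 is already late, and dropouts are expected around 35. Most of your RNA will be human, and column lysis buffer alone opens Candida poorly. Scrape the wells in lysis buffer, then beat with 0.5 mm zirconia beads for three 30-second rounds, cooling between them. Include DNase and a no-RT control, and pool wells if needed.

The isolate may also express little ECE1, which usually rivals or exceeds ACT1 in SC5314 hyphae but is often lower in patient isolates. Check for filaments before harvesting. If they are scarce and you infect in serum-free DMEM, try serum-free RPMI-1640 alongside, since many vaginal isolates filament poorly in DMEM and yours may too. The third possibility is the new primers, through poor efficiency or mismatches, since ECE1 varies between isolates.

I'd start by running both primer pairs on a dilution series of genomic DNA from your isolate and SC5314. Expect similar Cqs, single melt peaks and 90 to 110% efficiency. If ECE1 lags in both strains, redesign the primers. If it lags only in yours, target a conserved region.

Then repeat the infection with both strains and bead beating, aiming for ACT1 in the low to mid twenties. SC5314 grown for three hours in RPMI at 37°C makes a good positive control. If ACT1 improves but ECE1 stays low only in your isolate, the difference is probably real in that medium, and sampling at 4, 8 and 24 hours will show whether induction is just delayed.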